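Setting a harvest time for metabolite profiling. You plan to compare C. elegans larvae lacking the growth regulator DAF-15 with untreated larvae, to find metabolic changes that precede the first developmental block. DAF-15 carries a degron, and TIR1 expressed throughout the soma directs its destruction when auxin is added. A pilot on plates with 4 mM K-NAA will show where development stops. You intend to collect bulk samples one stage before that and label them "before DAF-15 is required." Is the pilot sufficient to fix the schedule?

Problem: The stopping point depends on the auxin. With soma-wide TIR1, DAF-15 depletion arrests larvae one stage earlier on IAA than on K-NAA, for reasons that are still unclear. Your samples would come from the very stage at which IAA-treated animals stall, so their label would be wrong. Extra K-NAA replicates would not reveal this.

Remedy: Widen the pilot before growing bulk cultures. Seed synchronized eggs onto 4 mM K-NAA, plain agar medium, 4 mM IAA and an ethanol control. Use 1% ethanol if the IAA comes from a 400 mM stock. Seed the TIR1 strain lacking the tag onto the same four media, where it should stay healthy. Stage at least 100 animals per condition over four days, noting arrest and the gonads of any adults. Verify a difference on a fresh batch of plates, and record an arrest stage for each compound.

Scheduling: Do not pool extracts from the two auxins or swap one for the other midway. Set the harvest ahead of the earlier arrest, collect stage-matched controls, and label every tube by auxin, dose and stage.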